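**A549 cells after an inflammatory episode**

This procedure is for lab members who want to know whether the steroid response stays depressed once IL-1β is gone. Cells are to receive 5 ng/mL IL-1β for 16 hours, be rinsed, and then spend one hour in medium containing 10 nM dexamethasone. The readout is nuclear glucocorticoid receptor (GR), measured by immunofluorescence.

Rinsing misleads when the aim is to detect whether IL-1β inhibits at all, because a clear drop requires cytokine before and during the challenge. Here its absence is the condition being tested, so the steroid-only challenge is correct.

1. Pretreat, rinse and challenge as planned. Adding cytokine back to these wells would defeat their purpose.
2. Run a parallel arm with 5 ng/mL IL-1β in both phases. It shows that there was inhibition to lose, and should lower nuclear GR by about 30%.
3. Rinse steroid-only, vehicle, cytokine-only and continuous wells identically, so that handling is matched.
4. Consider several intervals between rinse and steroid, which may help show how any remaining deficit changes.
5. Measure cytoplasmic and total GR too, since IL-1β lowers receptor levels.
6. Calculate 100 × nuclear intensity / steroid-only nuclear intensity. Give confidence intervals, because a small deficit may remain after washout.

When the continuous arm is inhibited and the rinsed arm is near 100, conclude that no clear inhibition outlasts the cytokine.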